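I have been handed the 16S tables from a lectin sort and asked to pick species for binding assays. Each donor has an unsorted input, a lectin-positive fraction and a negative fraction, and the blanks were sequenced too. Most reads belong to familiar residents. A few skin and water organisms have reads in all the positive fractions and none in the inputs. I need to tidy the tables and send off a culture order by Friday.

Normally I would delete anything missing from the input, but that could cost me real binders. Sorting can lift rare cells above the detection limit, and even a stray skin cell may be collected because it binds. I will leave these taxa out of the enrichment scores, since they have no measured denominator, and list them separately. Those that recur across donors and stand above the blanks and cell-matched negative fractions go on the order too. In pure culture, I will look for staining that a competing sugar blocks. Where they came from needs separate evidence.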